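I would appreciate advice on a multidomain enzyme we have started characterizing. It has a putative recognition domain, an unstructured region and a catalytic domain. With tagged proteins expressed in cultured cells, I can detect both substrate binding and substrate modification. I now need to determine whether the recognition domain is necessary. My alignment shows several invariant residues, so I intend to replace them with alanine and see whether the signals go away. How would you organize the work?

A quick loss of signal could lead you to call the domain essential when the enzyme manages perfectly well without it. Invariant residues often hold a fold together, and a broken domain may get in the way of its neighbours.

Begin by taking the domain out altogether, along with any tandem copies. Place the cut at the boundary of the predicted fold and preserve every other residue. The unstructured region matters especially, because it may help bind substrate, and a bare catalytic domain could fail for that reason alone.

Next, score binding and modification independently at comparable expression. Include wild type, a catalytically inactive enzyme and empty vector.

A working deletion shows that the domain is not necessary in your system. An inactive one remains ambiguous until you have explored other junctions and confirmed that the remainder folds.

Only then use alanine substitutions, preferably at surface contacts, to study ligand recognition. Not all such mutants mislead, and the evidence for this problem is narrow. You can cross-check your conclusion with a relative that naturally lacks the domain.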